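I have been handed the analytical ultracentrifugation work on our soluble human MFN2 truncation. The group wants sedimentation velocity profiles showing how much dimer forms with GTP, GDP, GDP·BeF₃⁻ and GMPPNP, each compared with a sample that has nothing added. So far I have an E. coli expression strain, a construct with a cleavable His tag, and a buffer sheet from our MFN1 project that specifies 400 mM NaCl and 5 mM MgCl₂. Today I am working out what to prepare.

Everything rests on the reference sample, and adding nothing to it does not make it empty. If I follow that sheet, MFN2 will bring nucleotide from the bacteria and most of it will already be paired. It lets go of GDP slowly and stays dimeric after hydrolysis. I would see dimer in the reference and little room for GTP to make more.

So my main decision is to withhold magnesium and raise the salt from lysis onward. The first should weaken nucleotide binding, and the second plausibly disrupts salt bridges between subunits. Their individual contributions are unknown, so I will do both.

I will keep the prep at 4 °C and pH 7.5, with 2.5 mM β-mercaptoethanol until the sizing column. For lysis I need 50 mM HEPES, 1 M NaCl, 30 mM imidazole, 1 mM PMSF and 1 µM DNase I. My Ni-NTA wash will be 20 mM HEPES, 1 M NaCl and 30 mM imidazole, with imidazole increased to 300 mM for elution. The tag can come off during overnight dialysis against 20 mM HEPES and 800 mM NaCl. Next morning I will remove the protease, return the sample to Ni-NTA in dialysis buffer, and recover it with wash buffer. Magnesium and potassium first appear at gel filtration, in 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT.

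How will I know it worked? The recipe rests on a single truncation and its point mutants, so ours needs checking. Light scattering on the column should give about 50 kDa, but cannot exclude GDP-bound monomer. For that I need ion-pair reversed-phase HPLC of a denatured aliquot, read at 254 nm. If I find nucleotide, I will try longer high-salt washing and dialysis, an untested remedy.

Then I can incubate 50 µM protein with 500 µM of each ligand for two hours at room temperature. I expect dimers with GTP and GDP·BeF₃⁻, and monomers with the other two.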